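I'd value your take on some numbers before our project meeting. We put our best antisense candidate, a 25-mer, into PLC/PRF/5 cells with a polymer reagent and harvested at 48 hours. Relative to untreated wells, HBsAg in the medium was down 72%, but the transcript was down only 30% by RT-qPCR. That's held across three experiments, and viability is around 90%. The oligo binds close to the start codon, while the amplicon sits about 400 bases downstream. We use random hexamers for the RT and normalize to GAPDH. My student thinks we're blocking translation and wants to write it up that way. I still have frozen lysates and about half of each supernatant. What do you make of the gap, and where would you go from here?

Translation blocking is plausible at that site, but I wouldn't claim it yet. Chemistry matters: a morpholino or fully 2′-modified oligo would fit your student's idea, whereas DNA or a gapmer should recruit RNase H. I'd check four alternatives:

- If your polymer is branched PEI, its complexes with short DNA can lower secreted HBsAg regardless of sequence, leaving RNA, intracellular HBsAg and viability unchanged. This may not hold for your cells and chemistry, so test a non-targeting 25-mer matched for backbone, dose and reagent ratio. Reagent alone won't reveal it.
- The treatment may suppress protein output nonspecifically, which untreated wells and 90% viability can't exclude. Assay albumin or AFP in your supernatants and HBsAg in the lysates. A fall in the unrelated protein suggests a general effect, while retained HBsAg points to impaired secretion.
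- Your qPCR may be counting cleaved RNA, because random hexamers will copy a surviving downstream fragment. Compare it with an amplicon spanning the binding site, where a larger drop would suggest cleavage. Spike oligo into untreated lysate as a control, since carryover can inhibit RT there.
- Integrated HBV DNA in these cells may be masking knockdown. Treat with DNase and include no-RT controls, ideally with a second reference gene.

Start with the frozen material, then run one transfection with non-targeting, mismatch and reagent-only controls, harvesting at 12, 24 and 48 hours. Secreted protein accumulates, so it could reflect an early RNA drop that has since recovered. Calculate knockdown against the non-targeting complex, and if that itself lowers HBsAg, repeat with a lipid reagent.

If the gap survives, test a version that cannot recruit RNase H. Retained activity against its own matched control would strongly support your student's interpretation. For the meeting, I'd say that secreted HBsAg falls reproducibly more than measured transcript, with the mechanism still open.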